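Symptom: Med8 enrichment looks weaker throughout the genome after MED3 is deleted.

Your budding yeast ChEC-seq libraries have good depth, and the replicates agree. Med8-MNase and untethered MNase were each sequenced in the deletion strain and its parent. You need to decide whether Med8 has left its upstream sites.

Enrichment is usually calculated against untethered MNase, but the deletion can raise that control's expression and cutting, imitating lost binding despite depth scaling. Check westerns and control tracks. If either differs between genotypes, calculate log2(U/T) within each library, where U is signal in the 500 bp before a gene's transcription start and T is signal in the 500 bp centered on its transcription end. Those ends must be accessible, unbound and not selectively affected. Compare genotypes over gene sets, keeping untethered MNase as a separately scored negative control that should stay low and unchanged.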